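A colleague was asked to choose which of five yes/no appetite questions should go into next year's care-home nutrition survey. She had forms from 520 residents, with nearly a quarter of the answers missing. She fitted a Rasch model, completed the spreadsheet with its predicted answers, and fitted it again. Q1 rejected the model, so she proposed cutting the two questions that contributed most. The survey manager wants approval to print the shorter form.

Keep all five questions until fit has been retested with the blanks restored, using marginal maximum likelihood on the residents' own answers. Predicted answers lack the randomness the model expects, and refitting does not restore it. With this much filling, good scales can fail Q1 most of the time, even when omissions are accidental.

If a filled spreadsheet is essential, draw answers randomly from their Rasch probabilities for residents who answered at least three questions. Exact error rates are uncertain, so simulate the fitted scale with similar gaps and repeat the analysis before cutting anything.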